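A worm geneticist would naturally assume that a mutant from the stock centre differs from wild type only at the gene on the label. Yet the stock ceh-17 mutant sleeps roughly normal amounts around moulting, and sleeps less once outcrossed. Something in its background, possibly a mutation in fln-2, hides the deficit.

Notice that recording more worms would only make you surer of the wrong answer. Whenever you test a strain, you test everything it carries. Now try a planning problem.

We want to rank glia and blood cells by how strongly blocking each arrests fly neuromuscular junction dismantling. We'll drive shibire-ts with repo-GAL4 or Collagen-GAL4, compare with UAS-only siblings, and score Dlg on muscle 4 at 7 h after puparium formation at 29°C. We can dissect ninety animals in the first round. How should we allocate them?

Before dividing by three, see that each tissue comes with a different stock. Their private effects will enter the ranking, and replication won't average them away. The driver corresponds to our worm strain, and shibire to the mutation we meant to study.

The worms can't tell you the direction of the error. You have to know that repo-GAL4 by itself can leave half to seventy percent of junctions undismantled here, although UAS-only animals look nearly normal. Nobody knows why. So this time the effect is inflated, and because GAL4 itself might be responsible, outcrossing may not cure it.

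Spread your ninety over five genotypes, adding each driver crossed to the background strain. If that leaves too few per group, postpone the blood cells and keep repo-GAL4 alone. Subtract the higher control from each experimental proportion, and if the glial baseline leaves little room for an increase, find a quieter driver before ranking anything.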